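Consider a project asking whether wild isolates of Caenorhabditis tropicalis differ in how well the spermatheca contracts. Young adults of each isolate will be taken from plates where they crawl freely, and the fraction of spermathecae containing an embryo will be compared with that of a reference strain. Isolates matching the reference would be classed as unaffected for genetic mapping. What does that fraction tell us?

A spermatheca is occupied from entry until exit, so at steady state:

occupancy ≈ entries per minute × mean minutes spent inside.

Longer stays raise occupancy at a given entry rate, which makes high counts useful leads. Both terms, however, belong to a crawling animal, and neither isolates the organ's own strength. Normal occupancy therefore need not imply normal contraction.

In C. elegans, gpb-2 knockdown shows the gap. Its count is normal, yet about half of transits fail in immobilized worms. Crawling might supply the missing push. If any wild isolate has a comparable weakness, counting would misclassify it.

It follows that we need a second quantity, measured in still animals:

failure fraction = transits without exit ÷ transits filmed.

Start from the C. elegans mount, 5% agarose with 0.05 µm polystyrene beads, and check that the reference completes transit on it. Film one of the first three ovulations at one frame per second, allowing up to 30 minutes for exit. Compare identically mounted strains, and record excess failure as a defect under immobilization. For the map, class an isolate as unaffected when both quantities match the reference, and leave unfilmed isolates with normal counts unclassified.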